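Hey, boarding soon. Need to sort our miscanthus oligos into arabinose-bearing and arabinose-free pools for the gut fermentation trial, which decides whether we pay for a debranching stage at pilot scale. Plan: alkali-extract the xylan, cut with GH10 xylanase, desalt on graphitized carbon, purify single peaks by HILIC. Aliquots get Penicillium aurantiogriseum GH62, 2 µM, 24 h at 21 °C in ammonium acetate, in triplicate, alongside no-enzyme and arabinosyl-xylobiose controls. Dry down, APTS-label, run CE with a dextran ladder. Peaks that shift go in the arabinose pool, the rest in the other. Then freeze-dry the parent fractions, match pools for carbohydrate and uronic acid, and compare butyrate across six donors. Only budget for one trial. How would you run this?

The sorting depends on whether every oligo that carries arabinose will lose some to GH62, so it helps to follow the side chains through the preparation. Alkali strips acetyl and feruloyl esters, which makes ester blocking unlikely, but it leaves glycosidic decorations intact. GH10 then digests the open stretches of backbone and leaves the branches concentrated on short fragments.

GH62 removes terminal arabinose from singly substituted xylose. Grass xylans, including miscanthus, also carry arabinose capped by another sugar, notably xylose at its 2-position, and may contain some doubly substituted backbone residues. A capped arabinose offers the enzyme no terminal residue to remove, and double substitution generally resists this family. Such an oligo could sit through all 24 hours unchanged, migrate exactly as before, and enter the arabinose-free pool. The arabinosyl-xylobiose control would still work perfectly, because it represents only the accessible linkage.

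In the fermentation, that same oligo meets bacteria with a much broader set of enzymes. Both pools would then supply arabinose-branched material, which could shrink or distort the butyrate difference behind your debranching decision. Matching total carbohydrate and uronic acid would not reveal the mistake.

The other concerns are weaker. Digestion at 21 °C may be slow, but 2 µM enzyme for a day is generous, and the positive control checks activity. Ammonium acetate is largely removed on drying, and poor labelling would show in the controls. The dextran ladder cannot identify structures, but it is adequate for detecting shifts.

I am fairly confident that misassignment is a real risk, though its size depends on your material. Make one change: before pooling, hydrolyse an aliquot of each parent fraction with trifluoroacetic acid, measure the monosaccharides against standards, and assign pools by arabinose content. Fractions that contain arabinose but did not shift belong in the arabinose-bearing pool. Then run the trial as planned.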